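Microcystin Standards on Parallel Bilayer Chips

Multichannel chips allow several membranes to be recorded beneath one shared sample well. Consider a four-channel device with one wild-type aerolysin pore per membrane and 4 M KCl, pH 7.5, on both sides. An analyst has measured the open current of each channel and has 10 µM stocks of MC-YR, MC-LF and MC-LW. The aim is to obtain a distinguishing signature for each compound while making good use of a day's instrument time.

Throughput depends chiefly on keeping the pores clear between events. Generous loading seems efficient, but aerolysin captures microcystins just as readily on a chip as in a conventional chamber, and one visit can last hundreds of milliseconds. Surplus analyte causes blockades with two levels, many of which remain stuck. Because the well is shared, one excessive addition can spoil every channel.

1. Prepare intermediate dilutions and run each standard separately. Aim for final cis concentrations of 50 nM for MC-YR and MC-LF, as one would for MC-LR. Keep MC-LW, like MC-LY, at or below 25 nM.

2. Set every channel to 160 mV. At 100 mV, the hydrophobic MC-LF and MC-LW stay too long to give adequate counts. MC-YR must be measured at the same voltage for its signature to be comparable.

3. View each channel's raw current. A low count can come from either an empty pore or an occupied one. Stepped or persistent blocks call for dilution and a voltage check. Isolated, single-level blocks that recover fully call only for more time, even at rates below one per second.

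4. Acquire more than 500 events for each compound from at least three pores. Set the software to accept events as long as 10 seconds.

5. Express each blockade as 100 × (I₀ − I)/I₀, where I is the blocked current and I₀ is that channel's own open current. Populations should lie around 40–60%. Fit depths with Gaussians and durations with exponentials.

6. Assign identity mainly by depth, because durations overlap. In mixtures, verify close peaks by adding standards in turn.

The evidence behind these loadings is narrow, so a brief dilution series on the chip is a sensible check that events remain single-level. A different pore, mutant or electrolyte requires its working range to be established afresh.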